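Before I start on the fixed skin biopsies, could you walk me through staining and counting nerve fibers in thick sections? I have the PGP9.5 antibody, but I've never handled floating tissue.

The usual approach is to stain 50 µm floating sections and count fibers entering the epidermis. Check your fixative first, since Zamboni's or PLP preserves labeling better than formalin. Cryoprotect overnight in 20% sucrose, freeze, and cut perpendicular to the skin surface. Take at least three nonadjacent sections per biopsy.

Practice on spare tissue, moving sections between wells of a 24-well plate with a fine brush or loop. Use about 500 µL per well, rock gently, and never let them dry.

Block for an hour in PBS with 5% serum and 0.3% Triton. Incubate overnight at 4°C in PGP9.5, starting at the datasheet dilution, often around 1:1,000. Wash three times for ten minutes, add fluorescent secondary at 1:500 with DAPI for two hours, and wash again. Float sections onto slides from buffer and coverslip in antifade. Include normal skin and a control without primary.

Count blinded at 40×, focusing through the full thickness. Count each fiber crossing the basement membrane: one that branches above it counts once, while branches crossing separately count individually. Exclude isolated fragments. A collagen IV co-stain makes the boundary easier to see.

Divide by epidermal length to get fibers per millimeter. Published norms must match your biopsy site, age, sex and method, so use chromogenic detection if comparing with brightfield values.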